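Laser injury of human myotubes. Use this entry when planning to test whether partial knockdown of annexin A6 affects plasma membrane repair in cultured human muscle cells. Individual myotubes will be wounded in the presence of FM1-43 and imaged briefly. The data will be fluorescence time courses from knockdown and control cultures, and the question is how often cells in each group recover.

Each trace arises as dye enters the wound and lights up internal membranes, leveling off when entry stops. With partial knockdown, about half the traces creep or plateau too high to classify. Nevertheless, about two thirds of wounded knockdown cells detach within an hour, against a tenth of wounded controls, so clear dye failures may understate the effect. This is known for one immortalized line and one shRNA. Outcomes vary by lab, so check yours.

1. Compare fusion in knockdown and scrambled myoblasts, since limited evidence suggests that transduction before differentiation blocks myotube formation. If fusion suffers, transduce about 8 hours into differentiation, which works.
2. Measure knockdown by immunofluorescence, because a blot also samples unfused cells.
3. Map targets and unwounded neighbors on gridded glass in both groups, so that an absent cell can be recognized.
4. Choose a dose most controls survive, so that extra loss is visible. A single 1.3-second two-photon scan of 1 square micrometer, at 820 nm and 110 mW in 2 mM calcium, works.
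5. Class low plateaus as repaired, large continuing rises as unrepaired, and all others as undetermined, to avoid forcing a verdict. Controls with and without calcium give a starting point for the boundaries.
6. Mark every mapped cell attached or missing one hour after wounding. This is the essential step, and excluding missing cells would erase the outcome. Compare the fraction of wounded cells lost between groups over independent experiments.
7. Verify that unwounded neighbors remain, stain for viability, and test whether unrepaired traces predict loss. Detachment could reflect weak adhesion as well as failed repair.
8. Use a second shRNA or a rescue, because off-target effects are also possible.
9. Decide what to report. Cleanly separated traces may be enough alone. Do not depend on attachment when unwounded cells detach or dead cells remain. When traces are ambiguous and the extra loss requires a wound, report one-hour loss, viability and the three dye categories.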